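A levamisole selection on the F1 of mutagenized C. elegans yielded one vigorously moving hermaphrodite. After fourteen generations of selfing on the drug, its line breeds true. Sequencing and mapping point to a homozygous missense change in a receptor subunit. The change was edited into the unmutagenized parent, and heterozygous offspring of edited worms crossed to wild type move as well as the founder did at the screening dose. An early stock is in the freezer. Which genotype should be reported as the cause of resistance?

Begin with how the founder arose. Each induced mutation arrived in one gamete, so the F1 was heterozygous for it. Resistance could therefore reflect one dominant allele or the combined effect of mutations, such as two recessive losses in one complex.

Selfing then makes each mutation homozygous in a quarter of a heterozygote's offspring. If one of two mutations suffices when homozygous, the other becomes dispensable. If that partner's homozygotes cannot breed, its carriers decline to 2/(2^n + 1) of fertile animals after n generations, unless selection or linkage maintains it. Either origin can thus end in a line with one homozygous causal variant.

The origins differ in one prediction. If a partner was required, the surviving allele alone should fail to reproduce the founder's resistance when heterozygous in a clean background. Here the edited heterozygotes match the founder at the screening dose, so no partner is needed.

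Proceed with the ordinary interpretation and report the missense change as a dominant resistance allele. The late sequence is adequate, and the early stock can stay frozen.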